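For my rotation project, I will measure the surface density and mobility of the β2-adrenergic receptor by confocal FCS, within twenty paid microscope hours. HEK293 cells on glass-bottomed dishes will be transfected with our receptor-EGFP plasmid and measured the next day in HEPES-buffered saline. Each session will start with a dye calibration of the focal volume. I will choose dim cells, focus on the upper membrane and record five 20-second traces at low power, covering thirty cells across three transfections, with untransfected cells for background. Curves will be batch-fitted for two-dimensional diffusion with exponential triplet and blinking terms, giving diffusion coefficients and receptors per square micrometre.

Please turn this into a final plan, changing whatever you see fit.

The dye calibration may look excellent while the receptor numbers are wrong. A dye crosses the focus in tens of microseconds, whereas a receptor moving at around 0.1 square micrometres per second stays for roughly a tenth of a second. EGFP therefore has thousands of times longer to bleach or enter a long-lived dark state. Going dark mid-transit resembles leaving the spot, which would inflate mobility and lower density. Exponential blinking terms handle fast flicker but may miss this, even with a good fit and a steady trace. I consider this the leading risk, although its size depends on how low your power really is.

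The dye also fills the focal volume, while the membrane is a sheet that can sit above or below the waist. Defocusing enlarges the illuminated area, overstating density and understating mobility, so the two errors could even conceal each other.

That geometry raises another question: what fills the rest of the focus? Above the sheet is saline, but below it lies cytoplasm, probably holding receptor-EGFP on its way to or from the surface. Your model gives those molecules no term. Rapid movement could be fitted as blinking, inflating the surface count, and untransfected cells would not expose it.

Use the first three hours for two checks. Find a power below which the fitted values stop changing, then record the same cells with the pinhole at normal and double diameter. Transit times depend on the observation volume, while photophysical times should hardly move.

Follow with three five-hour sessions, one per transfection, each with calibration, background cells and ten dim cells centred on the membrane peak. Unless the faster decay proved independent of pinhole size, replace blinking with a three-dimensional diffusion term, retaining the microsecond triplet and slow two-dimensional term. Calculate surface mobility and density from the slow component alone, noting that dividing the count this way assumes equal brightness.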